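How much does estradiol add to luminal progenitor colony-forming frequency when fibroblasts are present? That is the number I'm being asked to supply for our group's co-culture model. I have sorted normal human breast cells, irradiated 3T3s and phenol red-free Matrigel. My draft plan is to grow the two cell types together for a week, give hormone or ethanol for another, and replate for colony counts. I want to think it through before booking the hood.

I must put the same number of feeders into both arms, with progenitor numbers matched too. Then the only difference is 10 nM estradiol versus vehicle. After identical colony assays, I'll calculate colonies per epithelial cell plated and give both the difference and the ratio between arms.

Feeders would mislead me if I wanted the response of progenitors by themselves. In these gels they nearly double the frequency without added hormone, covering up much of an effect that reaches about twofold in denser cultures lacking them. For that question I'd seed densely and omit them.

My question, however, specifies that fibroblasts are present. The elevated baseline is the correct reference, and the increment above it is exactly what the group wants. Removing feeders would measure something else.

I expect a small, real gain. Results aren't uniform across labs, so I'll check its size against our own co-culture vehicle wells and describe it as the response with 3T3s at our seeding density. The draft plan goes ahead, with feeders in every gel.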